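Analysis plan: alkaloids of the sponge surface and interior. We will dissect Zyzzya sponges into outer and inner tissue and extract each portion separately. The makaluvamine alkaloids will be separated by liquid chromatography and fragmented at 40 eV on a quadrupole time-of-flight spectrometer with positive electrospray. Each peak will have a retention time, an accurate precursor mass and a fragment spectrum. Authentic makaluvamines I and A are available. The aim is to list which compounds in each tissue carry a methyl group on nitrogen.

A list drawn up from methyl losses would put methyl-free material in the N-methyl column. Under these conditions makaluvamine I, which has no methyl group, loses both •CH₃ (15.0235 Da) and CH₄ (16.0313 Da). Its N-methyl relatives also lose •CH₃. We will therefore proceed as follows.

1. We will calibrate and measure the remaining mass bias on known compounds.
2. We will record makaluvamine I and the N-methyl standard, makaluvamine A, with the settings used for the tissues.
3. Below the makaluvamine I precursor at m/z 188.082, we will look for 173.058 and 172.051. Our accuracy must separate these from 173.071 and 172.063, the losses of NH and •NH₂.
4. If I loses •CH₃ or CH₄, as expected, neither loss will count towards an assignment. If only A loses methyl, the loss will count as support that needs independent confirmation. If neither does, it will be treated as uninformative.
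5. We will determine each precursor formula. Protonated I is calculated at 188.0818, and the methylated isomers A and C at 202.0975.
6. We will assign methylation where both the formula and the whole spectrum match a reference.

A coauthor asks, "How much can we trust that matching, and what happens to peaks that match nothing?"

Formula plus spectrum is a sound basis for compounds that have a reference. For the rest, we will first try looking for a CH₂ shift of 14.0157 Da in the precursor and at least one core fragment, relative to an unmethylated makaluvamine. That fallback is unproven, so it must work on our standards before we apply it. Even then, placing the carbon on nitrogen will require NMR or a standard with the same retention time and spectrum. Peaks supported only by methyl loss will be listed with N-methylation unassigned.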